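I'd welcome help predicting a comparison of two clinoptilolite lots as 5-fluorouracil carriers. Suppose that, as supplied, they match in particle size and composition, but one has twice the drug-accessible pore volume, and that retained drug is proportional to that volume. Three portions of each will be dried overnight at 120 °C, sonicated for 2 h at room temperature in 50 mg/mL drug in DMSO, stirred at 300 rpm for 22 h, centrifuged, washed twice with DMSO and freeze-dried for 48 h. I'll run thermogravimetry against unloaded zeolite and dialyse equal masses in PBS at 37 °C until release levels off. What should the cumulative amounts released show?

Let's start with what dialysis measures, which is drug that leaves the powder and crosses the membrane. Assuming we read it by UV near 266 nm, diluted DMSO contributes little, and a drug-free processed blank would reveal any mineral background. With no retained drug, we would see only that background. Residual DMSO matters more in thermogravimetry, where it can pass for drug, so we shouldn't expect mass loss to match release exactly.

Could loading damage the framework and erase the difference? We would need to lose about half the accessible volume of the more porous lot while sparing the other. Clinoptilolite tolerates drying at 120 °C, and DMSO at room temperature does not strip its aluminium or dissolve its silica appreciably. Sonication and stirring may break aggregates or chip grains, but neither they nor freeze-drying should collapse the lattice. Both lots also share the same composition and treatment.

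With enough PBS to maintain sink conditions, we should therefore see the more porous lot level off at about twice the cumulative amount released by the other. The ratio may be slightly below two if retained material makes up much of the weighed mass. Expressed as percentages of their own drug loads, the plateaus should be similar.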